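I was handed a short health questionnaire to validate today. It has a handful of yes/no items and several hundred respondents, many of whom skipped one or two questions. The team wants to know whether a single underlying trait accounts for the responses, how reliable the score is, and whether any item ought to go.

My first impulse is to tidy up with the best guess for each person and item. But best guesses have none of the scatter of real responses, and re-estimating won't restore it. Q1 could easily condemn a valid Rasch scale for something I did, even with wholly random skipping. Rounded person means are no escape, since they can pass the test while flattering reliability.

So I'll work from the answers people actually gave, using marginal maximum likelihood and pairwise H. Complete cases will give me a second opinion on fit, though their estimates could mislead if skipping tracks the trait.

If anyone insists on filled data, I'll sample yes with probability 1/(1 + exp(difficulty − ability)), only for people who answered over half the items. My reported difficulties will stay as first estimated.

I have little evidence on how far this generalises. Before blaming an item, I'll simulate from my fit, impose our missing rates both randomly and weighted towards low scorers, and track what deletion does to rejection, H, reliability, variance and difficulty spread.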